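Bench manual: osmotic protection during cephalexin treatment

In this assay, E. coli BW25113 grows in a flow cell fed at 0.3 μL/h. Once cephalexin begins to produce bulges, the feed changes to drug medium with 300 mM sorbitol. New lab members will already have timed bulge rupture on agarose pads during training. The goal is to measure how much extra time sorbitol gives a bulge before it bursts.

1. Pair each sorbitol run with a mock switch to sorbitol-free drug medium, keeping device and flow identical. Even this slow feed can prolong lifetimes, so your training pads could exaggerate protection.
2. Film every second, from before the radius crosses 0.2 μm until rupture, and time that interval. Allow an hour, because some bulges last tens of minutes.
3. Watch each bulge's connection. If a gap or independent motion appears, enter "detached" and follow bulge and cell separately. Growth drives rupture, and a freed bulge persists because it no longer grows.
4. Censor bulges lost from view or intact at the end, because their rupture times are unknown.
5. Analyze detachment as a competing outcome, stating its frequency and presenting lifetimes both with and without it. Simple exclusion is biased because older bulges have had longer to detach.
6. Use bootstrap intervals and distribution-free tests, since lifetimes are roughly exponential.
7. Check long-lived bulges for radius plateaus after separation, as detachment's share of the delay remains unsettled. If attached controls also outlast pad bulges, examine other platform differences and reduce the flow.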